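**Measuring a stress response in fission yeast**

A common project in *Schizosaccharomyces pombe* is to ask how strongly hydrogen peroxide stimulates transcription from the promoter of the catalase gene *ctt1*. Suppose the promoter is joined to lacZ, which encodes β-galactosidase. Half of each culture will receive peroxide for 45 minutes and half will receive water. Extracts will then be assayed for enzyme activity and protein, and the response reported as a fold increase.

Dividing treated by untreated activity assumes that the enzyme follows its transcript. In *Mycobacterium smegmatis* given cumene hydroperoxide, it does not: an *ahpC*-lacZ reporter understates the mRNA response. That finding has not been established for yeast, but a similar shortfall would make *ctt1* look less responsive than it is, and the water control would give no warning. Two checks decide which readout to use.

First, split an extract of untreated reporter cells and incubate it with peroxide or water for 45 minutes. Assay alongside peroxide-only blanks. If activity falls, use mRNA.

If it holds, test intact cells, because an extract cannot reveal trouble in making the enzyme. Measure activity and lacZ mRNA from the same flasks in at least three independent cultures. For quantitative RT-PCR, include controls without reverse transcriptase and a reference transcript unaffected by peroxide. With Ct as the threshold cycle, ΔCt = Ct(lacZ) − Ct(reference). At near-perfect efficiency, fold change is 2^(ΔCt control − ΔCt treated).

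Use the enzyme at this dose and time if its fold change, in background-subtracted activity per milligram of protein, agrees within scatter tight enough to expose a meaningful difference. Otherwise, report mRNA.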